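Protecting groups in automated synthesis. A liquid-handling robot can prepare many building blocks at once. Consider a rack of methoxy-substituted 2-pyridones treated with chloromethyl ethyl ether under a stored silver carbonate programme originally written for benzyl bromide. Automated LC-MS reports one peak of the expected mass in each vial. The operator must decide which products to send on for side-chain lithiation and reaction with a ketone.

These products should be presumed N-alkylated. Silver's usual preference for oxygen can reverse with this reagent, and mass cannot reveal the change. N-protected pyridones may develop the normal anion colour yet give no ketone adduct. Examine each acetal carbon by NMR: about 91 ppm signifies oxygen, whereas 71–78 ppm suggests nitrogen. Remake the wrong isomers without silver, using diisopropylethylamine (2 equivalents) and the carcinogenic chloromethyl ether (3 equivalents) in DMF, since less polar media favour nitrogen. Generality is not established, so verify the isomer and its reactivity for every ring system.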